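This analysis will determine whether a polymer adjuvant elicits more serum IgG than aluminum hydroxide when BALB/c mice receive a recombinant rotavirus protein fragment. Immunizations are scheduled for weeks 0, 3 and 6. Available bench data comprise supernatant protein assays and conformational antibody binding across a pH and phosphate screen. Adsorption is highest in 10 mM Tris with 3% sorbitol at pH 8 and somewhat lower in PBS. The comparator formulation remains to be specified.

The default comparator will contain 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all as final concentrations. Adsorption rank will not determine selection, because salt-poor alum can bind well while eliciting weak responses, exaggerating the polymer's advantage.

We will report each mixture's ionic strength as I = ½Σcz², where c is ion concentration after adjuvant addition and z is charge. Adsorption, epitope integrity and settling will be reassessed after standardized mixing and holding. Binding of 70–80% will not disqualify a candidate.

A pilot will compare the default, PBS and an otherwise identical version of the default without NaCl, using 0.1, 1 and 10 µg antigen at constant aluminum. The last formulation tests the salt effect directly, since its generality across proteins is unestablished. The candidate with the highest mean log titer across doses will become the benchmark, with neutralization as supporting evidence. If the pilot is cancelled, the default stands.

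The main analysis will compare that benchmark with antigen alone and report polymer-to-alum geometric mean titer ratios after each immunization.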